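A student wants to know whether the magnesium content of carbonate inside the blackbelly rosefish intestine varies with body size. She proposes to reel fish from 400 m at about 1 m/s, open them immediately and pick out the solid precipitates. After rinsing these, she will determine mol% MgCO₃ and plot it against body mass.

Question 1. For which gut measurements would immediate dissection be a concern?

It is a concern for fluid ions and osmolality. On deck, anterior fluid is about half again as concentrated osmotically as in recovered rosefish, with far more Na⁺ and less Mg²⁺. Resting values for those quantities should come from fish recovered at habitat temperature.

Question 2. Does the lower dissolved Mg²⁺ undermine her measurement?

No. She is analysing the solid, and the magnesium content of intestinal carbonate does not differ detectably between deck and recovered fish. Weeks of chilled holding would address a difference that appears in the fluid, which she is not measuring.

Question 3. How should she collect and describe her data?

She should describe them as intestinal carbonate values, because excreted carbonate is poorer in magnesium. That already fits her question. She should go ahead with deck dissection, calculate mol% MgCO₃ as 100 × Mg / (Mg + Ca) from molar amounts, and plot it against mass.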